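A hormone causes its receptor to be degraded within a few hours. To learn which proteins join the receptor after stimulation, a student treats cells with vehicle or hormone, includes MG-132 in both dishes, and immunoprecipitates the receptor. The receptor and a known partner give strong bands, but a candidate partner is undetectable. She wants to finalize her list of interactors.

**1. Most people would check the controls and drop the candidate. Why is that unsafe?**

Proteasome inhibition can weaken one real interaction while improving recovery of the bait and another partner.

**2. What should she do?**

She should choose a short hormone treatment from an inhibitor-free time course, then test vehicle and hormone with and without MG-132, side by side. She should compare background-subtracted candidate signal divided by precipitated receptor signal.

**3. What can she report meanwhile?**

Binding was undetected in proteasome-inhibited cells. Evidence for such interference is thin, so the retest must decide.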